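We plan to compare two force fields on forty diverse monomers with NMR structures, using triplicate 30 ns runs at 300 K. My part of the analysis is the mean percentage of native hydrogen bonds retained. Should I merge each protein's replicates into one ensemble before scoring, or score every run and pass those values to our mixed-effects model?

Scoring repeats separately calls for care when they share a test case, because their scatter omits differences between cases. One protein's replicates can thus produce a falsely confident ranking, but your forty proteins sample that variation.

The remaining question is whether the order of averaging matters. It does for NOE violations, where distances are averaged nonlinearly and then compared with a bound, so separate scoring penalizes runs that visit different conformations. Your percentage is a plain average over frames. With equal-length runs, merging gives exactly the same mean and merely discards the scatter.

Score each run as usual, and fit force field as fixed, with protein and nested replicate random.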